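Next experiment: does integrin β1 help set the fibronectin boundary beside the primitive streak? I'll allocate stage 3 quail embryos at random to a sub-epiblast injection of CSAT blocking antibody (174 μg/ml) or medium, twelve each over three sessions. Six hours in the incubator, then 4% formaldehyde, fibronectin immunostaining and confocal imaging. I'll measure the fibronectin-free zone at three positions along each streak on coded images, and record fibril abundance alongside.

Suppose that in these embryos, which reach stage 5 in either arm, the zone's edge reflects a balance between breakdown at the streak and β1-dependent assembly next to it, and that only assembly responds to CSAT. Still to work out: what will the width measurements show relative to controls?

If breakdown continues while assembly slows, the place where they balance must move away from the streak. CSAT recognises avian β1, and 174 μg/ml leaves room for severalfold dilution under the epiblast, so I expect a useful block.

Could the injection simply delay development, leaving me comparing younger matrix with older? That would need an appreciable lag, and both arms reach stage 5, so I can dismiss it. The needle and fluid could lift the epiblast and disturb fibrils, but the medium controls experience that too, just as they share the incubation and any formaldehyde shrinkage.

The injected antibody also stays behind after fixation. CSAT is a mouse antibody, so an anti-mouse secondary would light up cell surfaces and could blur the gap. That only matters if my fibronectin primary is also mouse, and even then cell outlines should look different from fibrils. A rabbit or directly labelled primary avoids it.

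I expect a wider fibronectin-free zone in the CSAT embryos, with fewer fibrils along its margins, as loss at the edge goes unreplaced. The widening may vary among the three positions with antibody spread, and my assumptions give its direction but not its size.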